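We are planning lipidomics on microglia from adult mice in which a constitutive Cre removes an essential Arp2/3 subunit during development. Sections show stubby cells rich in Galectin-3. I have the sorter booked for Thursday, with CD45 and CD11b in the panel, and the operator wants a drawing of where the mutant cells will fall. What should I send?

Most people would draw one cloud shifted upward on both markers, as in inflammation. Here that could leave the most altered cells out of your extract, because activation markers can rise while identity markers fall.

Draw two populations, both CD45-low, one with control-like CD11b and one far dimmer. Ask the operator to display all live, single CD45-positive cells negative for CD3, CD19, Ly6C and Ly6G before setting any CD11b threshold. The prediction rests on one mouse model, so check it in a pilot sample, and collect both populations separately if they appear.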